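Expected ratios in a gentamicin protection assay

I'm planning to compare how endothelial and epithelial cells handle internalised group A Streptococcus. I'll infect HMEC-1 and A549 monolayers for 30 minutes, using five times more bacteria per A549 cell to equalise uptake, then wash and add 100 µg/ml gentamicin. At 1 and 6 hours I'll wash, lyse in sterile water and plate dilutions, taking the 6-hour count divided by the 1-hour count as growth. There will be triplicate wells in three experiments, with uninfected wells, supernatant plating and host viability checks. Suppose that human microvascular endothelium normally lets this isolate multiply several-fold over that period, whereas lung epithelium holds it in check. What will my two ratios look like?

The HMEC-1 ratio should be well above 1, roughly 3 to 6 if that is the isolate's usual several-fold increase. The A549 ratio should be around 1 or lower, depending on whether the cells merely restrain the bacteria or also kill them.

Gentamicin kills extracellular streptococci and enters cells slowly, so the 1-hour count approximates the internalised population and the 6-hour count reflects its net growth. Each line is divided by its own starting count, so the fivefold larger A549 inoculum doesn't multiply its ratio, particularly with uptake equalised.

HMEC-1 is immortalised, which might make you wonder whether it still behaves like normal endothelium. To erase this contrast, though, immortalisation would have to give it an effective defence that the parent tissue lacks. Nothing here suggests that, and a weakened defence would only leave it permissive.

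With clear supernatant plates and intact monolayers, you can read the higher HMEC-1 ratio as intracellular multiplication that A549 cells hold in check.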